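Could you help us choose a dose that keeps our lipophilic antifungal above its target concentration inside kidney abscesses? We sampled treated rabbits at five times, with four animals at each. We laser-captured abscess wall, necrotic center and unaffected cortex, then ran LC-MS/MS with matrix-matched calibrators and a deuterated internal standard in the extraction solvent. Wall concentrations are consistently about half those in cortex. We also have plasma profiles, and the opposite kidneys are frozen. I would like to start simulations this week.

Assay those frozen kidneys before simulating. Microdissection can under-measure a drug severalfold more in one tissue than another, so the wall could really hold more than the cortex. Your calibrators and internal standard skipped sectioning and dissection, and cannot reveal drug lost there or left bound to tissue. Consistency between rabbits shows only precision.

1. Hand-dissect cortex and cellular lesions from the same animals and times, trimming surrounding kidney from the lesions. Homogenize and assay them conventionally.
2. Test stability in each matrix under your handling conditions, and minimize time at room temperature.
3. For each tissue, calculate f = microdissected concentration / homogenate concentration. Take the geometric mean across animals, with a confidence interval.
4. Fit both sample types together using dC/dt = k × (R × Cplasma − C), where C is tissue concentration, k is the equilibration rate constant and R is the tissue-to-plasma coefficient. Predict homogenates as C and captured samples as f × C.
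5. Divide captured values by their tissue's f for reporting. The corrected wall-to-cortex ratio is the raw ratio × f(cortex) / f(wall). No correction is needed if the methods agree.
6. Borrow the wall's factor for the necrotic center, and label this as an assumption.
7. Plot both sample types by tissue and time, before and after scaling. Remaining systematic disagreement suggests that a constant factor is inadequate.
8. Simulate doses from C, carrying forward the uncertainty in each factor. Check whether other plausible factors for the center change your choice, and state which values were scaled.

Evidence on the size of these losses is thin, so use your own factors. Homogenates are also an imperfect reference, because whole lesions and captured walls differ anatomically. If the kidneys prove unusable, report that the drug reaches the abscesses, but leave the regional ranking and dose unresolved.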